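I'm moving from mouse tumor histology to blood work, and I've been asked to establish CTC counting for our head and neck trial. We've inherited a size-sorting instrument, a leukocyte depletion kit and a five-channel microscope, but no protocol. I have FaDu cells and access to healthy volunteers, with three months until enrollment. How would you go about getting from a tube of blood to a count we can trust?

I'd start with size enrichment and immunostaining, adding depletion only if leukocytes overwhelm the slide, since every step loses cells.

Spend the first month on staining, using FaDu mixed with leukocytes. Use DAPI, pan-cytokeratin, CD45 plus CD66b in one channel, and EGFR, leaving the fifth for vimentin or autofluorescence. EpCAM alone can miss these tumors. Define a CTC as an intact, nucleated, cytokeratin-positive cell without leukocyte markers.

For blood, draw 10 mL into EDTA after a discard tube to avoid skin cells, and enrich within four hours at the manufacturer's settings. Deposit onto adhesive slides, fix in 4% formaldehyde for ten minutes, permeabilize with 0.1% Triton, block and stain. If you add depletion, many DAPI-only events may be bare nuclei, which lack the surface antigens it targets. Check for absent cytoplasm in brightfield and tally them separately. If you need confirmation, try concanavalin A on an unfixed aliquot, titrated against intact cells.

In month two, spike 0, 10, 50 and 200 FaDu cells into blood on three separate days, counting the small spikes under the microscope because dilution is unreliable. Aim for consistent recovery above roughly 60%. If it is low, trace prelabeled cells through the waste and washes. FaDu recovery will probably overestimate recovery of smaller patient cells.

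In month three, set your positivity threshold using 10 to 20 healthy donors, compare two blinded readers and try a few patient samples if ethics allows. Then lock the protocol, report cells per volume processed and run a control slide with every batch.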